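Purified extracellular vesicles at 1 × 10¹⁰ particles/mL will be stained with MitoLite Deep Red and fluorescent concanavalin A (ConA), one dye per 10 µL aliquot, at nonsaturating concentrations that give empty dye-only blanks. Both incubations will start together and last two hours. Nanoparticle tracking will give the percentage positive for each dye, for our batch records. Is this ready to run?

Dye aggregates might be counted as vesicles, but the empty blanks answer that concern. Two stains on one preparation also raise the possibility that one will mask the other. ConA can remove nearly all MitoLite signal when they are added together, perhaps by obstruction or quenching. Any such effect requires the dyes to meet, however, and here each has its own aliquot. Since the records need only two separate percentages, the plan can run as drafted.

1. Add 1 µL of the appropriate dye to each aliquot.
2. Incubate the tubes side by side for two hours, in the dark at room temperature.
3. Dilute each to 1 mL with PBS, and measure scatter and the relevant fluorescence channel.
4. Report each tube's fluorescent concentration as a percentage of its own scatter concentration.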